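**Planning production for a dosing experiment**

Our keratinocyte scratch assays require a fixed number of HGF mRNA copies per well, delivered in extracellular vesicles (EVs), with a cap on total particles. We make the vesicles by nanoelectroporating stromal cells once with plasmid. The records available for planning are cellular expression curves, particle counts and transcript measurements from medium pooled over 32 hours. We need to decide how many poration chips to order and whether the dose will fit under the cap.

Scaling directly from the long harvest is customary, but it can make a feasible dose look impossible. Vesicle mRNA can peak with cellular mRNA around hour 8, before secretion peaks around hour 12, and then fade quickly although both processes stay active. A long harvest dilutes the early cargo.

1. Run a pilot, exchanging and saving medium every 4 hours from poration to hour 32. The timings above are thinly established, so purchasing needs local data.
2. Measure small EV particles, N, and DNase-treated transcript copies, M, per chip in each interval. Neither expression nor counts can substitute for cargo measurements.
3. Calculate ΣM and ΣM/ΣN from hour zero, because early medium contributes well-loaded vesicles.
4. Stop when additions bring mostly particles. Consider 16 hours first, or 8–12 if the cap is tight.
5. For a dose of D copies, check that D × ΣN/ΣM is below the cap, since this is the particle burden per well.
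6. For W wells, order W × D/ΣM chips, rounded up with spares for losses. Confirm full-length transcript and recipient protein production first, because qPCR also counts fragments.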